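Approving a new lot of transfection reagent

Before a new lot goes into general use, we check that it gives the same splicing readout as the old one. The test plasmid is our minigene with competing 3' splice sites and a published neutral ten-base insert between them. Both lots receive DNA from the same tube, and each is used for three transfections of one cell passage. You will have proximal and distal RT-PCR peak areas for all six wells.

1. Confirm that both arms used one plasmid. A supposedly neutral insert can carry an intronic suppressor of the proximal site, so judging other inserts requires motif screening and several controls. Here the insert is identical throughout, and its neutrality is irrelevant.
2. Calculate distal / (distal + proximal) per well, because this adjusts for total yield.
3. Compare the lots directly, since extra control inserts are unnecessary. Approve the new lot if the confidence interval for the difference lies within the lab's usual tolerance.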